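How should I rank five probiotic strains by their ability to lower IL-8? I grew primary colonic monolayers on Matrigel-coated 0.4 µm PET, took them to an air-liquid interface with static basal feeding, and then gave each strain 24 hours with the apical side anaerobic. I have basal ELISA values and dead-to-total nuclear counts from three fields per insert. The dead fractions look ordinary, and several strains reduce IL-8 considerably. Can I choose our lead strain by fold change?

Hold off on ranking, because lower IL-8 may mean fewer cells. On that membrane, an anaerobic interface plus bacteria can strip much of the sheet, and detached cells never enter your dead fraction. Scan the whole membranes. If they have holes, repeat on 8 µm PET with a collagen film, since larger pores alone will not give confluence.

To anchor the film, give the PET (100,000 pores/cm²) 5 minutes of plasma and an hour in 5% aqueous 3-aminopropyltriethoxysilane. Wash, treat for 30 minutes with 1% glutaraldehyde, and air-dry.

Mix rat-tail collagen I to 1 mg/mL in PBS containing 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH matching the stock's acetic acid. Rest the membrane on silicone and set 200 µL in a 12 mm diameter mold at 37 °C for 30 minutes. Remove the mold, dry for at least 5 hours at 40 °C, and give three water rinses.

Fix it to an oxygen-impermeable insert using medical double-sided tape, then disinfect in 70% ethanol, dry, and rinse in PBS. Add 500 µL of 1% Matrigel at 37 °C for 30 minutes or longer.

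Culture for six days submerged and four at an aerobic interface. Throughout interface culture, provide 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium at 20 ng/mL Wnt-3a. Plug the apical compartment in an anaerobic chamber, move it to your normal incubator, and verify oxygen below 1% within about 18 hours.

Validation is sparse, so first take each donor through the full exposure on both supports. Check total coverage, and gauge mucus centrally and peripherally with 1 µm beads.

Then rank strains at 24 hours using intact sheets. The composite itself can raise basal IL-8 severalfold, so calculate each fold change against bacteria-free anaerobic wells from the same donor on the same support.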